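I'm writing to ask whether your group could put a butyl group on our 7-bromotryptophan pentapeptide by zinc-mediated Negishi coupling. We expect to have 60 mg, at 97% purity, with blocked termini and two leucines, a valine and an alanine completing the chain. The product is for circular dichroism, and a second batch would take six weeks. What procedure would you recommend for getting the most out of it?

We'd be glad to. The first thing I notice is how oily the molecule is, because conditions developed for small building blocks take solubility for granted. When they are transferred to something larger that stays partly solid, the desired step can slow down without the destructive ones slowing equally.

That is probably what happens to peptides like yours in neat DMF, which serves protected amino acids well. They give little product and a good deal of debrominated material. We might put that down to the 7-bromo isomer, which really is less reactive, and lose six weeks without finding the part that we could fix.

I recommend DMF with a minority of DMSO, which dissolves these peptides without stopping the coupling. Going all the way to neat DMSO tends to cost yield, possibly through metal coordination. The ratios come from work on the 6-bromo isomer, so we would compare 3:2 and 3:1 DMF/DMSO on a few milligrams each.

Both vials would get 4.4 equivalents of activated zinc, 10 mol% Pd(amphos)2Cl2 and five equivalents of butyl iodide, dry and under argon, at 40 °C for 24–48 hours. Some solid peptide at 3:1 needn't disqualify it. We would scale up whichever blend gives more butylated product by LC-MS, counting debrominated peptide separately.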